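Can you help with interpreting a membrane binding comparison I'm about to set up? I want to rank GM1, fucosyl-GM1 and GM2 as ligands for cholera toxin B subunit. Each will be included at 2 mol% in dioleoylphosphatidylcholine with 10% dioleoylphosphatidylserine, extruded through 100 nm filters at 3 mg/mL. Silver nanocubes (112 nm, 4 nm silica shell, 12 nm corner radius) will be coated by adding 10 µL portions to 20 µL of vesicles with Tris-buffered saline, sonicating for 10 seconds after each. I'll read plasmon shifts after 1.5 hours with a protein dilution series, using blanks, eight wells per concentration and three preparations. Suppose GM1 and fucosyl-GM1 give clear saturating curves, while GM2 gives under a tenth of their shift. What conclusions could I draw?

The shift tells us how much protein accumulates close to the silver, so let's ask whether the coating could create this pattern. Bare patches might adsorb protein, while unfused vesicles or multilayers might hold it farther away and weaken the signal. But these fluid lipids fuse readily on silica in saline, and our mixtures are 98% identical. To explain the result, the GM2 coating alone would have to lose over 90% of its response in all three preparations, which is implausible for such a small headgroup change.

If there were no ganglioside recognition, we would expect similar shifts from all three surfaces. The low GM2 signal therefore also puts a small upper limit on nonspecific sticking. The pattern makes chemical sense, because GM2 lacks the terminal galactose that the B subunit grips, while fucosyl-GM1 retains it.

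We should be more careful in separating the two good ligands. Plateau height measures capacity, while the curve's midpoint reflects multivalent binding and any depletion of protein by leftover vesicles. Those effects could reorder a close pair, but they would not explain the GM2 gap.

We can conclude that GM1 and fucosyl-GM1 are both effective ligands, and that GM2 is much poorer at 2 mol% in this membrane over the concentrations tested. We can compare the first two by plateau and apparent half-saturation, without treating those as single-site affinities. For GM2, we should report weak or undetectable binding, rather than a tenfold difference in dissociation constant.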